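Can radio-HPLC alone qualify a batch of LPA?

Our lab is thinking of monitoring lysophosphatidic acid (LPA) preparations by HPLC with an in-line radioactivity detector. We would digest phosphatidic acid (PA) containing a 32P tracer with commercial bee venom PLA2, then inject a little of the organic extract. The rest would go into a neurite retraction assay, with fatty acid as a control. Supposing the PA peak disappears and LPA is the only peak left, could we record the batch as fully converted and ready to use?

That trace would show only that LPA is the sole radioactive lipid detected. Monoglyceride has no phosphate and would pass through the detector unseen, while any phosphate released would have gone into the aqueous phase before injection. LPA could thus make up the entire signal in a batch that holds less than you think, plus a lipid your fatty acid control doesn't cover.

A product migrating as monoglyceride can turn up in bee venom digests of a fluorescent, ether-linked PA. It isn't settled whether ordinary diacyl PA or preparative digests with calcium give it too, so I would do the following.

1. For every batch, quantify the LPA itself. Collect its peak, count it and convert to dpm. Divide by the starting PA's specific activity in dpm per nanomole, corrected for decay, and scale from the injected volume to the whole extract.

2. Before the first batch, set up two small reactions with unlabelled PA, using your intended buffer, time and temperature. Leave the enzyme out of one, and extract them identically.

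3. Spot both on a single silica TLC plate. Beside them, load monoglyceride standard at the smallest amount that would matter in the neurite assay.

4. Develop in roughly 60:40:1 hexane/diethyl ether/acetic acid. A phospholipid solvent would bunch the neutral lipids near the front.

5. Stain with primuline and view under UV. You must be able to see the standard apart from the origin, where PA and LPA sit. If it hasn't moved far enough, repeat with more ether.

6. Compare the lanes at the height of the standard. If both have a spot, check your PA stock and handling before continuing. If only the enzyme lane has one, purify the LPA, for example by preparative TLC, then restain and recount it. If both are clear, use your digests at the concentration found in step 1.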